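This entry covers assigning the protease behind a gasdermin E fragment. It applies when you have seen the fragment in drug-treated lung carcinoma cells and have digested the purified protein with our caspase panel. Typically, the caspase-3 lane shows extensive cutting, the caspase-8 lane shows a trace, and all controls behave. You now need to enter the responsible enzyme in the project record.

Recording "caspase-8 acts indirectly" could dismiss a direct route, since it appears to bypass caspase-3 in acidified cells.

1. Repeat the digest at pH 7.4, 7.0 and 6.5 with enzyme-free partners, because caspase-8's weak cleavage of gasdermin E improves markedly at 6.5. Evidence for this is sparse, so compare the lanes yourself on one gel.
2. Measure intracellular pH under treatment, because that determines which digest is relevant.
3. Silence each caspase in turn, because both cut at Asp270 and their fragments look alike.
4. Record the pH with your verdict, because caspase-3 remains the established route in neutral cells.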